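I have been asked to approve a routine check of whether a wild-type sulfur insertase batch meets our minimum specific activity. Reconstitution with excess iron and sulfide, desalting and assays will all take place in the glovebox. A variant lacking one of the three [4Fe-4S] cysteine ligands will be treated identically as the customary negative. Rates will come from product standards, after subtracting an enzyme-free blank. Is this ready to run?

Most people would ask about oxygen, but the glovebox covers every sensitive step. What catches my eye is a lightly altered component labelled negative, since surviving function can be amplified into something substantial. I recall that a transposase kept switched off can still kill off its bacterial hosts, probably through cumulative leakage. Our variant will indeed show about two-thirds activity, probably because reconstitution restocks its damaged site.

To mislead me, though, that reading would have to enter the decision. It doesn't: the blank sets zero, the standards set the scale, and the threshold applies to wild type alone. Whether the variant is dead or fully active, the batch gets the same number. I will approve the plan unchanged and judge the wild-type rate against our minimum.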